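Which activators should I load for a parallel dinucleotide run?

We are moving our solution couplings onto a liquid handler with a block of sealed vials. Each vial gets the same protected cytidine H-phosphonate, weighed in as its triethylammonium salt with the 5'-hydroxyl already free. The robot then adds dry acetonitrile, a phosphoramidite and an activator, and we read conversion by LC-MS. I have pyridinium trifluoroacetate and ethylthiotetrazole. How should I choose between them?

Best answer: A quick screen could rank both activators as poor when the H-phosphonate has simply stayed solid. These salts can be barely soluble in acetonitrile, which neither activator addresses.

Pretreat the batch with acid and pyridine, even though there is no DMT to remove, provided your protecting groups tolerate it. Per mmol, dissolve it in 12 mL dichloromethane, add 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Add 18 equivalents of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile. Avoid washes and columns, because leftover pyridinium dichloroacetate is probably your activator.

Make a 0.4 M stock in dry acetonitrile and check by eye that it has dissolved. Program 1.3 equivalents of amidite, a final H-phosphonate concentration of 0.1 M and 10 minutes at room temperature without added activator. Follow with 3 equivalents of tert-butyl hydroperoxide for 30 minutes.

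Evidence across substrates is thin. If your untreated salt dissolves freely at 0.1 M, compare both routes in spare vials.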